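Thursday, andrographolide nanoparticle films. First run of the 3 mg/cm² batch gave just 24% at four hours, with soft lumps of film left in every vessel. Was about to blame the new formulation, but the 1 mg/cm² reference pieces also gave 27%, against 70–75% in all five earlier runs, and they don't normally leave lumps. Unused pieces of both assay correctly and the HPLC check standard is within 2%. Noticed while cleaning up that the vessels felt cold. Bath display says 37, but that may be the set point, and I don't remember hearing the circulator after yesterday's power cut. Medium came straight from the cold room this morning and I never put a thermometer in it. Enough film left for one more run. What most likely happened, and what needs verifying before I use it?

Most likely the run was cold. The circulator probably didn't restart after the power cut, so the cold-room medium never reached 37 °C. That would slow both polymer and drug dissolution, and it fits the cold vessels and the lumps. The reference falling from 70–75% to 27% points to a shared cause, and the assays and check standard largely clear content and HPLC. The 24% therefore tells me nothing yet about the new formulation.

Before using the last film, I need to verify these:

- I'll check whether the display shows the set point or actual temperature, compare it with an independent thermometer, and confirm that water is moving. If it isn't, I'll check the water level, cutout and restart switch.
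- A dummy run with medium only should hold 37 ± 0.5 °C in every vessel for at least an hour. Even a working bath warms cold medium slowly, so I'll prewarm and degas it.
- The power cut may also have reset the paddle speed, so I'll count the rotations and check the height.
- Wrong medium is the next suspect. I'll check the label, preparation record and pH at temperature, and look for precipitated buffer or surfactant. If there's any doubt, I'll make it fresh.

If I have spare reference pieces, I'll run those alone first. A return to about 70–75% without lumps clears the setup. If they stay low at a verified 37 °C with fresh medium, I'll hold the new batch and check the films for storage changes, since a correct assay doesn't exclude crystallisation. Without spares, I'll run both together once the checks pass, using another bath if this one is unreliable.

For the final run, I'll log vessel temperatures at each sampling, continue past four hours and assay any residue. If the reference recovers and 3 mg/cm² stays low, the loading effect is real. Today's run goes down as invalid, temperature unverified.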